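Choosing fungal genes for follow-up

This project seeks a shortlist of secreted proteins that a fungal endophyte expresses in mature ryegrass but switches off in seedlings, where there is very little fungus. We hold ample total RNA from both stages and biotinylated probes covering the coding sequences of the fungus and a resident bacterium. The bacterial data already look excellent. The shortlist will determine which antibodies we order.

An "off" call requires enough counts to have detected the gene.

1. Divide each extract, using poly(A)-selected libraries for fungal capture and total RNA for bacterial capture. Even when bacterial reads are 90% coding, fungal reads from total RNA may be just 20-30% coding, with abundant multimapping rRNA. Sparse seedling samples would suffer most, creating false candidates. Selection brings the share to around half, although it loses untailed transcripts.

2. Count against the annotation used for the probes, excluding genes overlapping rRNA. Unbaited genes would also look silent.

3. Pilot the least colonized seedling, because the evidence is limited and differs between laboratories. Align to all three genomes at once and record the fungal, coding, multimapping, and rRNA fractions. Dropping multimappers would conceal ribosomal repeats.

4. Set depth to wanted counts / (fungal fraction × coding fraction), plus a margin for duplicates, since only coding reads inform the shortlist.

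5. Subsample the finished data before ordering antibodies. If seedling gene detection is still climbing, absence may only reflect shallow sequencing.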